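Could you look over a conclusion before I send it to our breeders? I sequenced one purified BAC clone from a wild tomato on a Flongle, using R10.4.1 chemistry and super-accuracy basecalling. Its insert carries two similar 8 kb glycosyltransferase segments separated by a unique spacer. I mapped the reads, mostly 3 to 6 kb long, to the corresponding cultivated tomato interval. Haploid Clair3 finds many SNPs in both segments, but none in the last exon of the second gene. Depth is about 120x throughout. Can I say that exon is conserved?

Please hold that claim for now. Your segments are long, similar and rich in variants, so reads from one may land on the other. The resulting mixture can hide a real SNP from Clair3 while leaving depth and neighbouring calls intact. Here is my plan.

First, tabulate bases at every position in both segments. Compare the allele fractions with those in the unique spacer. Mixtures well above that noise, particularly ones involving the other segment's base, point to misplaced reads.

Second, run Medaka with your basecaller's model. Its advantage here rests on very limited bacterial evidence, so verify whatever it reports.

Third, and most important, collect reads that reach from the exon well into unique sequence beside its segment. Count them, because your short library may hold few. Do likewise for the first gene, confirm that the mixtures vanish, and compare each consensus with the reference. An assembly spanning both segments also works. Lingering mixtures suggest another copy or a second clone.

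Tell the breeders the exon is unresolved until you have that support.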